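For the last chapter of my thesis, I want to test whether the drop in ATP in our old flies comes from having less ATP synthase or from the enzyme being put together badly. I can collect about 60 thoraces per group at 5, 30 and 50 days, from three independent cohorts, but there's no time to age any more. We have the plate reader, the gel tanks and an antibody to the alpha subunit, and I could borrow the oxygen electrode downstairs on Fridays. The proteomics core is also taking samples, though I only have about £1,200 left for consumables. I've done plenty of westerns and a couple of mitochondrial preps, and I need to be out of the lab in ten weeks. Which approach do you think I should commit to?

Commit to high-resolution clear-native westerns, paired with SDS westerns of the same samples. That separates amount from assembly within your budget, which neither respirometry nor standard proteomics would do. The Coomassie in blue-native gels can sometimes detach F1, mimicking poor assembly.

- Spend three weeks practising on spare young flies, starting with digitonin at 4 g per gram of protein and 3 to 12% gels. Omit Coomassie and add 0.05% sodium deoxycholate and 0.02% dodecyl maltoside to the cathode buffer. Conditions may need adjusting for flies, so check that these controls show little free F1.
- Save some homogenate from each group for SDS blots, then freeze the mitochondria in detergent-free aliquots at −80°C.
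- Run each cohort's three ages together, at about 10 µg per lane, finishing by week seven to allow repeats.

Less alpha per total protein with an unchanged native pattern means less enzyme (a citrate synthase assay checks for fewer mitochondria). A larger subcomplex fraction means poor assembly or stability. If neither changes, assay oligomycin-sensitive ATPase activity in spare aliquots on the plate reader.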